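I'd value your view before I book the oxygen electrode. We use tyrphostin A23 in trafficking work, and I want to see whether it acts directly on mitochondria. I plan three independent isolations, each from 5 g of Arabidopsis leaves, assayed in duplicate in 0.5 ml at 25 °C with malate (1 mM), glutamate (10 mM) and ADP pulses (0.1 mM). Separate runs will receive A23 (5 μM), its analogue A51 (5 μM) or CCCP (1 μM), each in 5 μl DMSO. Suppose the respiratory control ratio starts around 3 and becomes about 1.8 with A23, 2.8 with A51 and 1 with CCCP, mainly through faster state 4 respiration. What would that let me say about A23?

Let's start with what enters the chamber besides the drug. Adding 5 μl to 0.5 ml gives about 1% DMSO, which could in principle make membranes leakier. To take the ratio from 3 to 1.8 with state 3 unchanged, it would have to raise state 4 by about two thirds. A51 arrives in the same solvent and gives 2.8, equivalent to a rise of only about 7%, so DMSO is far too small an effect.

Next we have the surfaces. CCCP sticks to chambers, stirrers and electrode membranes, and carryover could mimic partial uncoupling. It would have to reach the A23 runs consistently while sparing A51, though, so ethanol and water rinses with a varied run order deal with it. Any BSA in the medium would bind these compounds, tending to understate their potency.

Could something run out or decay? Each ADP pulse is 50 nmol, needing roughly 10 nmol of O₂ against about 125 nmol in the chamber, so we have room for a few cycles. Glutamate helps remove the oxaloacetate that would stall malate oxidation. Depletion would slow respiration anyway, and ageing of the preparation would also show up with A51.

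We could therefore say that 5 μM A23 acts directly on isolated Arabidopsis mitochondria to partially uncouple oxidative phosphorylation, less strongly than 1 μM CCCP, while A51 has little effect. Faster state 4 is the key evidence, so we should report both absolute rates alongside the ratio. It fits a phenolic weak acid carrying protons across the inner membrane, although oxygen traces alone do not prove that mechanism. Go ahead and book the electrode. That result would mean your trafficking experiments need an uncoupler comparison before A23's effects are attributed to a specific trafficking target.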